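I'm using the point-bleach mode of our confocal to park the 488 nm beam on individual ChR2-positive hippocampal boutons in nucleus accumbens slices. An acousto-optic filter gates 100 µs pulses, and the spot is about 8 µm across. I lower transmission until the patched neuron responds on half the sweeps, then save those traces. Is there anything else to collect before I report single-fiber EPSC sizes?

Yes, collect a full transmission series for each bouton. Barely effective light can evoke delayed, jittery, miniature-sized events, so your successes might be under half the true size. Increase transmission stepwise, recording 80–100 sweeps each time. Measure successes at the lowest level where their amplitude and the failure rate have flattened and onset is tightly timed. Let spot size do the isolating, and verify at that level that moving about 8 µm away eliminates the response. Labs disagree on how general this is, so check whether your own successes grow above threshold.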